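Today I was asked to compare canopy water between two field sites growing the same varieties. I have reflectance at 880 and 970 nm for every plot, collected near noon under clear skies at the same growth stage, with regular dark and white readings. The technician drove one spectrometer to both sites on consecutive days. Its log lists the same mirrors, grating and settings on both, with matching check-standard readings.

Could the equipment create a site difference here? That can happen when datasets come through different mirrors or gratings, which may offset a 970 nm index despite white referencing. These readings all came from one stable, unaltered spectrometer, so they already share a scale and need no cross-calibration.

I will calculate NWI-3 = (R970 − R880)/(R970 + R880) per plot and estimate the site difference with its confidence interval, accounting for variety and blocks. More negative values will indicate more canopy water, as usual.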